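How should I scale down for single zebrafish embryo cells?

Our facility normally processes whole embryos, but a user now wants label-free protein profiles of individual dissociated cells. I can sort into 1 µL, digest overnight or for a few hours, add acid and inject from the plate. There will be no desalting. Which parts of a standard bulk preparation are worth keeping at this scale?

Most people drop reduction and alkylation together to save handling, but that sacrifices cysteine peptides, which stay tied up in disulfides or oxidize. Keep the reduction. DTT can ride along in your enzyme mix, and since you inject from acid, the thiols have little chance to pair up again.

I would begin here and tune later:

- Make up 1 mM DTT in 100 mM TEAB, pH 8.5, on the day.
- Include trypsin at 3 ng/µL plus Lys-C at 1.5 ng/µL, since together they cut more completely.
- Use 0.01% dodecyl maltoside, which is often plenty.
- Seal and digest for two hours at 50 °C.
- Add 3 µL of 0.5% TFA right away, aiming for pH 2, and cool the autosampler.
- Untick fixed carbamidomethylation, or your software will look for the wrong masses.

People have had mixed success, so try wells with and without DTT using comparable cells, randomized injections and no match-between-runs. Look for more cysteine precursors without a fall in totals. If they fade along the queue, check the pH and waiting time.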